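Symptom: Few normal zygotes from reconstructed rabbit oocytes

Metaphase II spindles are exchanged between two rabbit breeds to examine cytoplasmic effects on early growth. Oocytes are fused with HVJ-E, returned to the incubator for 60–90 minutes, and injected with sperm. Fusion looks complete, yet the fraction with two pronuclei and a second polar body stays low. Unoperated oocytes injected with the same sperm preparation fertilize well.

Possible cause: Manipulation may trigger activation, even with HVJ-E, so meiosis proceeds in the incubator before sperm arrives.

Check: Stain tubulin and DNA just before injection, looking for anaphase.

Remedy: Try delivering sperm to intact recipients, then swap spindles without pausing. Use minimal cytochalasin B (2.5 µM for 5–10 minutes in mice), fuse promptly, and wash well. This can bring fertilization close to that of unoperated eggs.

Limits: Support comes from mice and is inconsistent across labs. Run both sequences side by side on age-matched rabbit oocytes before switching.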